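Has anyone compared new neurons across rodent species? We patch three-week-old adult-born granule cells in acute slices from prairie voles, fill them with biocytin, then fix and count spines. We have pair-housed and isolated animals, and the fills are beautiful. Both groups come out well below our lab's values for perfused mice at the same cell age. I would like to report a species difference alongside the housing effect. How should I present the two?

Hold the species claim until you have perfused voles, and report housing as a ratio between your two filled groups.

In mice, granule cells this young can come out roughly 45% lower in spine density when patched, filled and fixed in slices than when fixed by perfusion. Something similar could account for your whole species gap. Beautiful fills do not exclude it, since a spine that has withdrawn cannot be stained, although withdrawal remains an unproven explanation. Nor can you argue that slicing should have raised your counts, because that expectation comes from unpatched CA1 neurons.

Label newborn cells in some voles, perfuse at the same cell age, and count in the same dendritic layer, using the marker you used in mice. Those animals supply your species comparison. Then divide your filled vole mean by the perfused vole mean for the same housing condition. The mouse figure, about 0.56, is weakly supported and may not hold in voles.

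Your isolated-to-paired ratio should travel better, because the reduction seems proportional across groups. Perfusing animals from both conditions lets you verify that.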